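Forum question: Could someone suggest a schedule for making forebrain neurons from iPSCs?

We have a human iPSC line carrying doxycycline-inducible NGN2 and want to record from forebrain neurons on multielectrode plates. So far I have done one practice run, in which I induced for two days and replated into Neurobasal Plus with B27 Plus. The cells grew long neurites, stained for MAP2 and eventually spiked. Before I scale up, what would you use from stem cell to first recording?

Keep the neurons in standard Neurobasal with B27 without vitamin A for the first week after replating, and only then move to Plus. Also pattern them before adding doxycycline.

Freshly induced neurons still respond to regional signals. Going straight into Plus raises posterior genes such as HOXA1 and lowers cortical TBR1, even in patterned cells, and neither MAP2 nor spiking will warn you. Retinoids in the supplement are suspected but unproven. Fixing the medium alone is insufficient, because NGN2 by itself gives little FOXG1.

1. Pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, using E6 on the first day and N2B27 afterward. Don't substitute XAV939 for IWP2, since it lets neural crest through.
2. Confirm PAX6 and FOXG1 with little SOX10. Wash, then give 2 µg/mL doxycycline for two days.
3. Replate in standard Neurobasal with B27 without vitamin A, your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. On 48-well arrays, spot 30,000 cells with dilute Matrigel onto PEI-coated electrodes.
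4. Two days later, replace 70% with the same medium.
5. Five days after replating, give 1 µg/mL mitomycin C for one hour, then change completely to retinoid-free medium with 100 nM RO4929097.
6. Seven days after replating, switch to Neurobasal Plus/B27 Plus, which now supports firing with little effect on identity. Change half every four to five days.

Two weeks after replating, look for FOXG1 and TBR1 each in roughly 80% of cells, with low HOXA1 and PRPH. Without astrocytes, expect spikes at about two and a half weeks and a peak near six.

The evidence comes from few lines and is firmer for telencephalic than for strictly cortical identity. Check your line's markers in sister wells given Plus immediately, after a week or never.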